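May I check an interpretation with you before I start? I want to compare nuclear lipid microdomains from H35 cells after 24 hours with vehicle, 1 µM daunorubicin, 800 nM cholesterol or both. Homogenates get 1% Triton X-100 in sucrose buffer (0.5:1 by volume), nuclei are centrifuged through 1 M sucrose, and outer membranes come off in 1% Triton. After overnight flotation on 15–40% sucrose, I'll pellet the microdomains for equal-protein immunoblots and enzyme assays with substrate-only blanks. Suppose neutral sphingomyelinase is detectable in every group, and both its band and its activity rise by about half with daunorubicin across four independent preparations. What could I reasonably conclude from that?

Let's ask what else differs between our treated and vehicle pellets. Cytoplasmic rafts also resist Triton and float, so they could contribute enzyme. However, we first pellet nuclei through dense sucrose, which leaves free rafts behind, and then strip the outer membranes. If carryover supplied, say, a tenth of the baseline signal, it would have to rise sixfold to explain our result. That seems unlikely with intact nuclei, though plasma membrane and endoplasmic reticulum markers would support the nuclear assignment.

Daunorubicin is also coloured and fluorescent, which substrate-only blanks wouldn't correct. But little should survive the washes and flotation, and optical interference wouldn't produce a matching rise in the band.

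Finally, we are dividing both measurements by protein. Losing a third of the other microdomain protein would give the same increase, so we should record total yield per nucleus before claiming recruitment.

We can reasonably conclude that daunorubicin raises neutral sphingomyelinase by about half per unit protein in the nuclear microdomain fraction. Because band and activity rise together, the simplest reading is more enzyme with roughly unchanged activity per molecule. This doesn't distinguish synthesis from redistribution, or show that the enzyme drives the drug response.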